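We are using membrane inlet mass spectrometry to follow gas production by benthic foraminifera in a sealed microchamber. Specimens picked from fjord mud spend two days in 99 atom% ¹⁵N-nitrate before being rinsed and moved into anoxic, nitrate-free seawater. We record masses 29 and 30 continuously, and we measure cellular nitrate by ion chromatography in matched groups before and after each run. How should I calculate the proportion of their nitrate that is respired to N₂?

Dividing labeled gas directly by nitrate loss would understate denitrification and could suggest a second pathway that does not exist. Your specimens arrive with nitrate from the mud, and rinsing leaves it inside them. Chromatography counts that nitrate along with the tracer, so a half-labeled store would make complete conversion look like 50%.

Set aside three or more groups from each rinsed batch at the moment you close the chamber. Release their nitrate with freeze-thaw cycles, allowing for any in the adhering water. Run part of each extract on the chromatograph. In the other part, remove nitrite, convert nitrate to N₂ using cadmium followed by sulfamic acid, and quantify its ¹⁵N. Labeled nitrate over total nitrate gives the fraction f.

Then calculate the proportion respired as (increase in excess ²⁹N₂ + 2 × increase in excess ³⁰N₂) / (f × cellular nitrate lost), carrying the error in f through to the answer.

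Verify that the chamber water supplies no nitrate, since uptake could shift f. Also confirm that gas accumulates as the store shrinks and that recovery is not significantly over 100%.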